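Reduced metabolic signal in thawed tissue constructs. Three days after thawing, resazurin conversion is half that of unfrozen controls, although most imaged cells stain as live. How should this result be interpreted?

The likeliest explanation is that the thawed constructs contain fewer living cells. Resazurin reflects total metabolic activity, whereas live/dead staining gives the proportion alive among the cells still present. Cells killed by freezing may have disappeared by day three, and survivors often pause division while controls keep growing.

Two other explanations are worth considering. Imaging may have missed a dead core, since cryoprotectant reaches the centre last and microscopy favours the surface. Alternatively, the survivors may have reduced metabolism. This can be temporary, but injured cells can also stain as live and die days later.

To distinguish these, measure resazurin and then total DNA in the same constructs on days one, three and seven, with matched unfrozen controls. On the same days, cut additional constructs through the centre before live/dead staining. Include cell-free scaffold blanks, and check that the resazurin signal is linear over the incubation, typically one to four hours.

Lower DNA with normal signal per unit DNA indicates fewer, functioning cells. Lower signal per unit DNA suggests metabolic suppression, provided the cross sections show no retained dead cells. Central death calls for longer, cold cryoprotectant equilibration or thinner constructs, while uniform loss points towards cooling rate, warming rate or cryoprotectant toxicity. If you use a passive freezing container, check cooling by logging the temperature in a dummy vial, since the rate can be far from the nominal 1°C per minute.

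If the gap closes by day seven, a longer recovery period may be sufficient. Until then, report the result as 50% of control metabolic activity per construct, and confirm recovery with a tissue-specific functional assay.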